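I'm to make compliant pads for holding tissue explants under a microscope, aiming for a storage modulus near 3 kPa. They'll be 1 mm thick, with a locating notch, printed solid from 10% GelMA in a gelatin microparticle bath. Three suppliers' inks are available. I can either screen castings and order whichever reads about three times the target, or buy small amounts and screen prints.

That "three times" treats a new sort of specimen as a minor variant of a familiar one. Rules like that keep the familiar one's proportions, and drag the answer toward it. I remember that expectations from human serum exaggerate one transporter's share of cholesterol export in mouse serum, possibly because mice have less of its preferred acceptor.

Castings are my human serum. A print that is solid on screen is probably riddled with holes where bath particles melted. I'd order a 9 kPa ink and get pads nearer 0.5 kPa.

Bath printing can cut GelMA's modulus more than 16-fold and double its swelling, which can dwarf the differences between suppliers. So I'll screen prints, about three batches per ink, with matching castings, all at 37 °C, 1% strain and 0.1 rad/s. I'll hold the bulk order until a printed sample reaches the target, and if none does, I'll ask about moulding the pads.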